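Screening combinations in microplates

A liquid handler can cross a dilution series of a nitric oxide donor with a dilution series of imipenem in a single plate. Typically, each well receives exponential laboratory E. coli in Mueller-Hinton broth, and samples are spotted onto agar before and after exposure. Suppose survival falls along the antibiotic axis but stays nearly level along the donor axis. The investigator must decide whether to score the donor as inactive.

A grid of many doses still tests only one nutritional condition. Nitric oxide is thought to protect by lowering the proton motive force on which killing depends. In rich broth, enteric cells apparently sustain that force by other metabolic routes, so an entire plate can look negative.

Before extending the dilution series, prepare a twin plate with cells grown and treated in minimal salts containing 0.4% glucose. Match density, aeration and doses, and verify that imipenem kills well on both plates. Reserve positive-control wells for the uncoupler CCCP, at about 50 µM, with and without antibiotic. Exclude donor or CCCP concentrations that kill alone. Express survival as final over initial CFU, and protection as log10(combined survival / drug-only survival).

After 15 minutes with donor, assay replicate wells using 1 µM DiSC3(5) in buffer with the corresponding energy source, amino acids or glucose. Judge the size of each fluorescence increase against untreated and depolarized references, because partial depolarization may barely protect.

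Score tolerance as medium-dependent if both responses are larger in glucose. Evidence for the mechanism is limited, so monitor growth as well.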